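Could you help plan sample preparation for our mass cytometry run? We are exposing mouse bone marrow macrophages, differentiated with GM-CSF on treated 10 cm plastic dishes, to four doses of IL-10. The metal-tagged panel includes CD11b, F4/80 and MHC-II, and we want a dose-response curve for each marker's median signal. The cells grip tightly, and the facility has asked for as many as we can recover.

Get your yield from gentle scraping, and keep the digestion short and unheated. Metal-tagged antibodies need intact epitopes just as fluorescent ones do. Chasing recovery with Accutase at 37°C can lower CD11b staining, and unequal losses across doses would distort your curve.

For the harvest, wash each dish with calcium- and magnesium-free PBS, then add 4 mL of room-temperature Accutase. After ten minutes on the bench, transfer the released cells to cold medium with 10% serum. Many will remain, so scrape those into cold PBS and pool them. Pellet at 300 × g for ten minutes, wash, and proceed to viability and surface staining.

Pilot this before the main run, because the evidence is modest and comes from fluorescence cytometry. At zero and top dose, lift duplicate dishes by scraping after 15 minutes in EDTA on ice. Divide each marker's Accutase signal by its EDTA signal in equivalent live gates. A ratio below one beyond replicate variation calls for shorter digestion or EDTA. Inspect survival and subset frequencies as well, since either harvest can change which cells you analyse.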